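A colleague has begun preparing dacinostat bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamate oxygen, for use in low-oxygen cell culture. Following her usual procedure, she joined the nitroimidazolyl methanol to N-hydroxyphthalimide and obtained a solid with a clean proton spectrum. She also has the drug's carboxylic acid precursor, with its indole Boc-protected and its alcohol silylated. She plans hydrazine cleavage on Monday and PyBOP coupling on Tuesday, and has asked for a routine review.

I recommend changing route before Monday. Hydrazine cleavage would release an unstable nitroimidazolylmethyl hydroxylamine, however clean its precursor looks. Its decomposition rate and mechanism are unknown, so neither chilling nor same-day coupling is a dependable fix.

She should instead convert her protected acid into the hydroxamic acid, using CDI (1.5 equivalents, dry THF, one hour) and then hydroxylamine hydrochloride (2 equivalents, 18 hours). Any remaining nitroimidazolyl methanol should become the chloride, which must be treated as a potent alkylator.

The decisive step is O-alkylation. She should stir the hydroxamic acid with NaH in dry DMF for 20 minutes at −5 °C, add the chloride, and allow 18 hours at ambient temperature, using 1.0–1.1 equivalents of both reagents. The batch must stay small and never be heated because of the runaway hazard.

Around 70–85% is plausible, but her tertiary amine cannot carry Boc and might compete, so a pilot is essential. Carbon NMR should establish that the new methylene sits on oxygen before she removes the protecting groups and purifies by HPLC.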